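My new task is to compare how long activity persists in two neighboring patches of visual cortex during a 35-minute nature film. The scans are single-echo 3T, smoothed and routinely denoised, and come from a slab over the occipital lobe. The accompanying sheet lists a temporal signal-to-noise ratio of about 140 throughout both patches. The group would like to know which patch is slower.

Timescales can be inflated where signal is poor, as it is beside the sinuses, although findings differ between labs and each dataset deserves a look. Here the sheet answers that question. Signal is high and even across both patches, so there is no difference in quality to adjust for.

I'll proceed normally, fitting A(t) = a·exp(−bt) + c to each voxel's autocorrelation over about 100 seconds. Decay time is ln[a/(0.1 − c)]/b, with fits flagged if c ≥ 0.1. Then I'll compare the patch medians within participants.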